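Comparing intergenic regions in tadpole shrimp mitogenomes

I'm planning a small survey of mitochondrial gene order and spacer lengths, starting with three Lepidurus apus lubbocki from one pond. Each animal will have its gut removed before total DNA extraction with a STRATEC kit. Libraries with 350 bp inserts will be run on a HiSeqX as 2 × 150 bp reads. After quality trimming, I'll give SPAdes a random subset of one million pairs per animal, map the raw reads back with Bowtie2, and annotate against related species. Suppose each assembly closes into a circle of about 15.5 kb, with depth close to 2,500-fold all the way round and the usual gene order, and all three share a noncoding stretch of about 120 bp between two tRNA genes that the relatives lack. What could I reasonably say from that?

My first question is whether those 120 bases could come from a nuclear copy of mitochondrial DNA, since total DNA contains both. A million pairs supply at most 300 Mb of sequence, so for a nuclear genome of roughly 100 Mb or more, a single-copy locus would get only a few-fold coverage in the assembly subset. Mitochondrial DNA should be far deeper. Whether the 2,500-fold figure comes from that subset or all the raw reads, a nuclear-only segment would show a sharp drop in depth. To avoid that, it would need mitochondrial-like copy number in all three animals, which I find very unlikely.

Could the assembler have invented the stretch? At 120 bp it is shorter than a read and well within a 350 bp insert, so many pairs should bridge it and many reads should cross each junction. A false join would leave clipped reads and disturbed coverage. Even depth and three separate, agreeing assemblies argue strongly against that.

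I also wonder what differs about the relatives besides their biology. Their records may use other sequencing methods and gene boundaries. Annotation differences commonly move a tRNA end by a few bases, though, and could hardly account for 120 between the same two tRNAs. Aligning the actual sequences across that interval would make the comparison independent of annotation.

I would therefore report that these three animals have a roughly 15.5 kb circular mitogenome with conserved gene order and a real intergenic spacer of about 120 bp that is absent from the relatives examined. I would name the flanking tRNAs and show the read support. Since animals from one pond may share a maternal lineage, I would describe it as present in this population, leaving its distribution across the subspecies, its origin and any function open.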